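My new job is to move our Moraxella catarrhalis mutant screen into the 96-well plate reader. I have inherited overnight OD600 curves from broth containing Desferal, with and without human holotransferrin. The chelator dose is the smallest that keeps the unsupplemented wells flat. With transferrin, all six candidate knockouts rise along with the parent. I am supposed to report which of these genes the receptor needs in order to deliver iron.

These curves rise on iron from any route, probably including iron that transferrin releases into the broth. Flat unsupplemented wells cannot reveal that bypass, so I cannot dismiss any gene yet.

I will titrate Desferal with the parent and a tbpA-null strain at a fixed transferrin dose, since agar thresholds may not transfer. Only doses where the null stays flat and the parent grows strongly count. Then I will rerun the candidates at the lowest and highest qualifying doses, beside both controls. Failure only at the highest would suggest an accessory role.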